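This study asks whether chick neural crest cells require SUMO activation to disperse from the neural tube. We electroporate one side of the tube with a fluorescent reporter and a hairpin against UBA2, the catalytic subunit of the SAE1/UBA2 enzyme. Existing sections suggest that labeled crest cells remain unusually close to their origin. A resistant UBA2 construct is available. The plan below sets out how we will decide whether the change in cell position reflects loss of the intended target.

**Rationale.** Specificity will be judged chiefly by co-expressing resistant UBA2 and SAE1. UBA2 functions as part of a heterodimer, and leaving SAE1 untargeted does not guarantee enough spare protein to assemble with it. Adding UBA2 alone could therefore make a real requirement look like a hairpin artifact.

**Preliminary check.** We will measure soluble and total UBA2 in chick cells expressing it with or without SAE1. Aggregation alone, or stabilization by SAE1, will indicate that a single construct may be inadequate.

**Groups.** Total DNA will be equalized, and both subunits will use the same promoter. Embryos will receive a non-targeting hairpin, or the UBA2 hairpin with one of four additions: empty vector, UBA2, SAE1, or both. Further embryos will receive SAE1 or the pair without knockdown, to show whether excess protein itself alters migration.

**Dose.** With SAE1 held constant, we will test closely spaced UBA2 concentrations and adopt the lowest that gives complete recovery.

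**Scoring.** For each embryo, we will record the fraction of labeled crest cells beyond a preset distance. Embryos will be fixed while control cells are still migrating, before delayed cells can catch up. Every addition will be contrasted with both the empty-vector knockdown and the non-targeting group.

**Interpretation.** Restoration by the pair, but by neither subunit separately, will support an on-target effect that depends on the partner. A negative result with UBA2 alone will leave specificity unresolved.

**Follow-up.** We will test whether SAE1 knockdown reproduces the defect, and whether inactive UBA2 can replace wild type in the pair. Any other variants will wait until wild-type rescue succeeds and will be tested with SAE1 at matched protein levels. Their solubility and activity will be assayed separately, because co-expression can hide instability.

**Limits.** The precedent is narrow, involving another enzyme in mouse neurons. Crest cells may have ample free SAE1, which the UBA2-only group will help reveal.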